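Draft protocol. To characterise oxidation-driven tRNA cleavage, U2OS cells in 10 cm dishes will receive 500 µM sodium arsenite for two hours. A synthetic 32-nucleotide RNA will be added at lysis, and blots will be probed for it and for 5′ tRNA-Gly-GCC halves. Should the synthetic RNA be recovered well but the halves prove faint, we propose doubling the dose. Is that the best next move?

Comments. Loss of small RNAs during extraction would be most people's suspect, but good recovery of the standard would clear it.

The fallback treats a weak response as too little stimulus. Where separate processes govern a yield, pushing harder on one leaves the other as limiting as before, and adds side effects.

Arsenite dislodges RNases from their inhibitor RNH1, but doesn't detectably inhibit RTCB, the ligase that probably repairs their cuts. Cleavage of about 1–2% of tRNA is therefore normal. Worse, this cleavage can be wholly resistant to the antioxidant N-acetylcysteine (NAC), so even a darker band could lead you to describe as oxidative a response that isn't. Hydrogen peroxide has the opposite gap, inhibiting RTCB without releasing RNases. Menadione covers both events, and NAC cancels its effect. Experience elsewhere is mixed, so establish this in your own cultures.

1. Replace arsenite with 100 µM menadione for two hours. Don't combine them, as arsenite adds no yield.
2. Include vehicle, 5 mM NAC, and menadione plus NAC. In the first run, also test arsenite with and without NAC.
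3. Reprobe for precursor tRNA-Tyr fragments. If halves remain modest and these are missing, RTCB is probably still active, so titrate dose and time.
4. Check that NAC removes the menadione-induced halves, then repeat the rescue with a non-thiol antioxidant, because thiols can react directly with menadione.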